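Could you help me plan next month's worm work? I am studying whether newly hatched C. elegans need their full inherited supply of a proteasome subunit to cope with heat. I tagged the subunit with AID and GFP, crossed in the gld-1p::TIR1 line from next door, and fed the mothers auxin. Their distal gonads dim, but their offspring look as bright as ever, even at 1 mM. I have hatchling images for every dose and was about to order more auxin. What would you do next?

Hatchling fluorescence reflects everything made and destroyed up to hatching, so protein removed in the distal gonad might be replaced later. Change the driver before buying auxin. Cross in sun-1p::TIR1, which also acts in early embryos, and give mothers 250 µM for 24 hours from L4. Compare background-subtracted fluorescence per area at hatching with untreated offspring of that strain, and only then tune the dose. This advice comes from one ribosomal protein, so check both drivers side by side. Apply heat soon after hatching, since a modest deficit may disappear during L1.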